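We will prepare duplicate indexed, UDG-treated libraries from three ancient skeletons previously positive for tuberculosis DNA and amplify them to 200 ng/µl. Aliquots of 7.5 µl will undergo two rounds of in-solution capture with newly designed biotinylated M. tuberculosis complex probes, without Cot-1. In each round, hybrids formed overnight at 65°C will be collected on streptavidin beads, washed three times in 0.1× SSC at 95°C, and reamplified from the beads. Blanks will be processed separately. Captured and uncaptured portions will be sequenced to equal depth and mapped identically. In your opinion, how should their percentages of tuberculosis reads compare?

A tuberculosis fragment begins as a small minority of the skeletal DNA. UDG treatment removes its uracils, and adapter ligation and amplification put many copies into the 1.5 µg used for capture. Overnight at 65°C, it should pair with a probe. Omitting Cot-1 may allow extra human repetitive DNA to tag along, but with bacterial probes that would only modestly reduce enrichment.

The hybrid then reaches the beads. Only the probe carries biotin, so the library fragment is held solely by base pairing, and the washes decide its fate. In 0.1× SSC, sodium is about 20 mM. A 50 to 80 base duplex at 65% GC melts at roughly 70 to 75°C in that salt. RNA probes or unusually GC-rich inserts could add some ten degrees, but 95°C remains above the melting range of nearly all the hybrids. These are effectively elution conditions. The tuberculosis fragments will enter the wash liquid and be discarded, with three washes removing almost all of them.

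Reamplification from the beads then copies whatever remains, chiefly traces of nonspecifically stuck library. PCR may still produce a convincing amount of product, but the second round repeats the loss and narrows the pool further. Clean blanks would reveal none of this, and equal sequencing depth cannot restore discarded molecules.

The captured portions should therefore show little or no enrichment, with tuberculosis percentages near or below those of the uncaptured portions, high duplication and erratic duplicates. Some may yield no usable library. That outcome would reflect the washes and say nothing against the skeletons or the probe design. The stringent washes should be run at about 60 to 65°C, with 95°C reserved for a final elution whose liquid is kept and amplified.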